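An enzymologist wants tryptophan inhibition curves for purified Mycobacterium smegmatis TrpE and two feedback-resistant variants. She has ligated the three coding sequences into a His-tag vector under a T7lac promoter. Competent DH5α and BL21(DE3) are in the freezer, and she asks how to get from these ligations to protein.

Start from what determines whether a transformant becomes a colony. The metabolic burden of a cloned enzyme scales roughly as follows:

Unwanted flux = amount of enzyme × activity per molecule inside the cell.

Feedback resistance raises the second term. A constitutive promoter that works in E. coli, such as hsp60, supplies the first. Together they can apparently prevent recovery of variant clones, which is why such ligations go directly into mycobacteria.

Here transcription depends on T7 RNA polymerase, which DH5α lacks. The first term is close to zero, so the product is negligible for all three alleles. Ordinary cloning is appropriate.

She should transform DH5α, select with the vector's antibiotic, and miniprep a few colonies per construct. After a diagnostic digest and sequencing of each complete insert, she can transfer the plasmids to BL21(DE3). There the lac repressor keeps expression low during growth. She can then induce with IPTG in mid-log phase, purify the proteins and measure their inhibition curves.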